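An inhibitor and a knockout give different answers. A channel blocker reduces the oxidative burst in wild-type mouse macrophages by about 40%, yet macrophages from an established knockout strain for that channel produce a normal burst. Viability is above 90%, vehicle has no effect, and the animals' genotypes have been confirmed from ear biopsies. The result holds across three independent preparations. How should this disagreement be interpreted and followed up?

My best bet is an off-target effect of the blocker. The deciding experiment is a dose response in wild-type and knockout macrophages side by side, since any inhibition in a true null cannot be through that channel.

- If both genotypes are inhibited equally, the drug is probably hitting another target or the assay itself. Test for scavenging or probe interference in a cell-free xanthine/xanthine oxidase system, and check whether your dose greatly exceeds that needed to block the channel.
- If only wild-type cells are inhibited, the drug is probably on target and the knockout has compensated. Confirm with acute loss, using siRNA or inducible deletion, and measure related channels.
- Equal inhibition could also mean that the knockout retains functional channel, since ear genotyping confirms only the allele. Check whether the strain is a known hypomorph, and look for residual transcript and protein or current in the macrophages. If the channel is CFTR and the strain is gut-corrected with FABP-hCFTR, test for human CFTR too, since its macrophages express the transgene and mouse-specific assays miss it.

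Include a structurally unrelated blocker if one exists, and DPI as a positive control for inhibition. Keep the stimulus, serum concentration and preincubation time identical, and use littermates, because background differences could hide a modest defect.

For now, you can say that the burst is normal in this knockout, but you should not attribute the drug's effect to the channel.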